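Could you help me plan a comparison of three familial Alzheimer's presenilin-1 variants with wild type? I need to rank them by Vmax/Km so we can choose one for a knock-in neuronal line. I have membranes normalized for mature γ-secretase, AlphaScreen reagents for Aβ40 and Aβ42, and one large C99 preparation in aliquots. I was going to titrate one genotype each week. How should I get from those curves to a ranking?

The usual approach is to draw on one frozen batch and rank the fitted ratios, but your schedule would confound genotype with substrate age. As C99 sits at −80°C, particularly past a week, low-substrate signals can become scattered or stepped although maximal activity remains high. Vmax/Km is the initial slope of the curve, so your ranking depends on exactly those signals.

Instead, purify C99 for every run and add it to all four genotypes in parallel as soon as it is eluted, neutralized and quantified. Read the products promptly.

Before ranking anything, make serial dilutions of low-substrate reactions from each genotype, with equal C99 in the corresponding standards. Dilution-corrected concentrations should agree within replicate error. Good synthetic standards are no substitute, since they miss the Aβ aggregation thought to cause the trouble. If no dilution range agrees, repeat with a new purification.

Then fit v = Vmax[S]/(Km + [S]) separately for each product and compare the apparent ratios. The storage evidence is qualitative and comes from one lab. The direction of the Km error is unknown, so do not assume that normalizing to wild type cancels it.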